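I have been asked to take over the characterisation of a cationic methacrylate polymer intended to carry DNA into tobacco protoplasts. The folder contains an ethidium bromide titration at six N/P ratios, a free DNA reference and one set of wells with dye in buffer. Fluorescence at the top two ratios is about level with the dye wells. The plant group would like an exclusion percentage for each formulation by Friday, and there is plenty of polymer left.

Before I calculate anything, I need to know what a well would read if it held this polymer and no accessible DNA. Nothing in the folder tells me. If the polymer quenches ethidium, that floor is lower than the dye wells, and the top two formulations could still be letting dye in. PNIPAm-PEG-polylysine copolymers can take about a quarter off the dye signal. The evidence for that number is slim and my material is different, so I have to find my own value. A reading below dye alone would be a hint, but I cannot take comfort from the lack of one.

So the main job is a new plate. Each of the six formulations gets a partner with the DNA left out and the same polymer concentration, ethidium, buffer, waiting time and any heating. One partner for the whole series will not do, since quenching may change with dose.

I will read the partners (P), the complexes (S), free DNA with dye (D) and dye alone (B) in one run. From q = 1 − P/B, I will get the fraction quenched at each dose. If all six values are indistinguishable from zero, I can keep the single blank.

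Otherwise, I will calculate 100 × (S − P)/(D − B) and subtract that from 100 for exclusion. The reference keeps B because there is no polymer in it. Skipping the correction would inflate exclusion by 100 × qB/(D − B) points, which could exceed the whole apparent residual signal in the best formulations.

Next I will see whether the corrected curve flattens, and run a retardation gel to verify binding. Whether the particles are compact is a question for light scattering. I will describe my numbers as approximate measures of dye accessibility, since polymer on DNA may quench differently and may also dim intercalated dye.

If the plate is not done by Friday, the group gets a provisional range with my assumptions stated, and no claim of complete exclusion.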